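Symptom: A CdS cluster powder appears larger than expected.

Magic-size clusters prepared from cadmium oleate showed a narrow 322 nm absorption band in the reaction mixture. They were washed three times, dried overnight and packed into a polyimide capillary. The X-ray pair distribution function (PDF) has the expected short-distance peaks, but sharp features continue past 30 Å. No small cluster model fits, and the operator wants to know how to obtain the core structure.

The usual response is to fit a larger model, trusting the clean spectrum. However, that spectrum predates purification, which can convert some oleate clusters into ordinary quantum dots. Their longer-range order then biases the PDF. The main remedy is to remake the sample with phenylacetate, which withstands washing better for reasons still unknown.

1. Substitute phenylacetic acid for oleic acid when preparing the cadmium precursor.

2. Start from the oleate conditions of 4:1 cadmium to sulfur, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen. Adjust for the new precursor's solubility and reactivity, stopping before dots nucleate.

3. Incubate until absorption levels off. As a guide, oleate needs about 20 hours at 60 °C for the 322 nm isomer, or at 4 °C for the 311 nm isomer.

4. Test the workup on an aliquot. Three volumes of isopropanol per volume of toluene precipitates oleate clusters, but also try an aprotic antisolvent, because alcohols can favor the 311 nm form. Take spectra before washing, after every wash and after drying. Require an unmoved peak about 10 nm wide with nothing new at longer wavelengths. Stop washing once free ligand is gone.

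5. Vacuum-dry quickly and measure promptly, controlling temperature throughout. Even powder can change from 322 to 311 nm at 15 °C and reverse at 50 °C, so refrigeration will not protect this sample. Time the change in spare material.

6. Take another spectrum after scattering, and confirm that sharp PDF correlations end by 10–20 Å. The feature near 8 Å should be split for the 322 nm isomer.

Support for phenylacetate is qualitative and results are mixed across labs, so apply these checks to every batch. Oleate powder from a concentrated synthesis with aprotic washing is acceptable if it also passes.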